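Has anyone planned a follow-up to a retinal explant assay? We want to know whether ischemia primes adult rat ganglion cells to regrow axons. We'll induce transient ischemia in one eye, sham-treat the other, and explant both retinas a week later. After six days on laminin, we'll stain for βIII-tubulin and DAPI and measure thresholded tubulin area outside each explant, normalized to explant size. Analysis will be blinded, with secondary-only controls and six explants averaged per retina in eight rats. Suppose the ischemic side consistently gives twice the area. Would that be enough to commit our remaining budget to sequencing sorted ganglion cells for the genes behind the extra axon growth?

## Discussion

I first need to know what a doubling of tubulin area would measure. Blinding handles observer bias, secondary-only controls handle nonspecific secondary binding, and averaging within eight paired rats gives sensible replication. Ischemia will kill some ganglion cells, but that should reduce outgrowth, so it is an unlikely source of a false increase.

The readout is more troubling. Area works as a measure of axon growth when everything stained outside the explant is axon. In intact retina, βIII-tubulin is a good ganglion cell marker, but this tissue has been injured and then cultured for six days. Ischemia makes Müller glia and astrocytes reactive, and laminin supports their migration. Non-neuronal cells can express βIII-tubulin in culture, including glia and any pigment epithelium carried over. A few flattened cells can cover as much area as many thin axons, and adult axon outgrowth is usually sparse to begin with.

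That contamination would follow the treatment, so it could reproduce in every rat. The antibody would be binding its real target, leaving the secondary-only controls clean. Sequencing sorted ganglion cells would then yield plenty of injury genes, with nothing to reveal that the extra area came from other cells. Priming is biologically plausible, but this measurement cannot separate it from increased migration.

DAPI offers a cheap way in, because axons have no nuclei. Simply masking nuclei would leave the surrounding cytoplasm and glial processes, so whole cells need excluding.

I would not commit the budget on area alone, as I consider this a substantial risk, though not a certainty. I would first rescore the images blind, counting long, thin fibres that trace back to the explant and cross fixed distances from its edge. I would also confirm their identity in a subset with phosphorylated neurofilament and vimentin staining. If the ischemic advantage survives in verified axons, sequencing is justified.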